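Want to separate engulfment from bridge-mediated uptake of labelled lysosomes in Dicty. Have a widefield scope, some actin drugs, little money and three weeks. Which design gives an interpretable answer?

I'd use two-colour time-lapse imaging of mixed cells, with a separated control, and classify individual transfers. Actin drugs cannot decide this alone. Cytochalasin D at 50 µM suppresses bridges but can also impair engulfment, while latrunculin blocks engulfment but can increase bridges in Dicty, so it is no bridge-free control.

I'd load donors with about 1 mg/ml red fluorescent dextran for two hours, wash, and chase for 15 to 30 minutes. Imaging should follow promptly because Dicty exocytoses dextran. LysoTracker is unsuitable because it leaks between cells. Recipients would express GFP, ideally LifeAct-GFP to reveal cups. I'd mix them 1:1 on glass in low-fluorescence medium and image every 5 to 10 seconds for 20 minutes at 60x, adding transmitted light.

Bridge transfer counts only when a punctum travels along a connection and enters the recipient, confirmed by a short z-stack. Engulfment means a cup closes around donor material. Everything else stays unclassified. If I have a donor plasma membrane marker, a ring around the transferred cargo supports engulfment.

Recipients given donor supernatant, and recipients beneath donors on a 0.4 µm insert, would measure uptake of released dextran, the main confounder.

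Week one goes on labelling and exposure, week two on three independent runs, and week three on blind scoring. Untreated bridges can be scarce, so I'd pilot a dish with 10 µM latrunculin B for 20 to 60 minutes to check that I can see them, remembering that induced bridges may not carry cargo as normal ones do. If bridges are too faint or rare, I'd fall back on mixed versus separated endpoint counts and claim only contact dependence, reporting how many contacts I watched without seeing bridge transfer.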